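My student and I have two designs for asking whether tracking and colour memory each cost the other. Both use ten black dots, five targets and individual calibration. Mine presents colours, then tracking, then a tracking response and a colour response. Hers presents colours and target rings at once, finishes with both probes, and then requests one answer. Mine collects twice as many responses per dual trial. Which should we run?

Your extra responses come with an asymmetry, since one task is finished and answered while the other is still pending. Pending work tends to take the loss, probably because observers devote themselves to the task at hand. Two competing tasks can thus look like one vulnerable task and one independent task.

In your version the colours are pending. Expect memory to suffer, while tracking may well show nothing, calibrated and answered first though it is. You could miss half of the very effect you're testing for.

Run hers. Present the colours and rings for about 1.2 seconds, whiten the discs and remove the rings during motion, and then restore the colours as you ring the probe dot. Choose the question at random and reveal it last, so that both tasks stay relevant equally long. This design tends to reveal costs on both sides, although how much is due to timing alone is uncertain. Plan on about 500 dual trials per observer to obtain 250 answers for each task.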